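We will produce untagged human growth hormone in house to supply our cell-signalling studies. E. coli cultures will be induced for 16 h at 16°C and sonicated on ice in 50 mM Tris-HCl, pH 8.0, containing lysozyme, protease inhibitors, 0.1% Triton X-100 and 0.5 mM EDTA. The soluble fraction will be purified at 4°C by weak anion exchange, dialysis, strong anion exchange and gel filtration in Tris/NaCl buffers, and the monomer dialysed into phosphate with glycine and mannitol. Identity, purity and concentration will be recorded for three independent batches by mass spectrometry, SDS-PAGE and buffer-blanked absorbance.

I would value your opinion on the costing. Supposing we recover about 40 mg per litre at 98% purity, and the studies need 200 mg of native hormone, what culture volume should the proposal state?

Dividing demand by yield assumes that the purified mass is usable hormone. Mild extraction and ion exchange work best for compact, soluble proteins that need no glycosylation, cofactor or partner subunit. Growth hormone, a 22 kDa four-helix bundle, fits that description well.

The first concern is that extraction could leave it soluble but misfolded. Triton X-100 at 0.1% is non-denaturing, sonication on ice limits heating, and the subsequent columns should remove most of the detergent. Damaged protein tends to aggregate or elute differently, so much of it would be lost during two ion exchanges and monomer selection. Those losses are already included in the 40 mg per litre. A misfolded share of roughly 15% or more would be needed to consume an ordinary planning margin, which is unlikely in this monomer pool.

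The second concern is that the hormone has two disulfides, whereas the E. coli cytoplasm is reducing. Its helical fold does not depend on their forming first, however, and the cysteines are then positioned to pair during extraction and lengthy handling in air at pH 8 without reductant. Sufficiently accurate intact mass measurement can confirm oxidation. It may also show a retained initiator methionine, which is compatible with normal activity. Neither point warrants a yield penalty, although routine potency and endotoxin checks are appropriate before signalling work.

At 40 mg per litre and 98% purity, each litre supplies about 39 mg of hormone, so 200 mg requires about 5.1 litres. The proposal should state a requirement of approximately 5 litres and budget for 6 litres, as three independent 2-litre batches. That should provide about 235 mg, leaving enough for characterisation and handling losses.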